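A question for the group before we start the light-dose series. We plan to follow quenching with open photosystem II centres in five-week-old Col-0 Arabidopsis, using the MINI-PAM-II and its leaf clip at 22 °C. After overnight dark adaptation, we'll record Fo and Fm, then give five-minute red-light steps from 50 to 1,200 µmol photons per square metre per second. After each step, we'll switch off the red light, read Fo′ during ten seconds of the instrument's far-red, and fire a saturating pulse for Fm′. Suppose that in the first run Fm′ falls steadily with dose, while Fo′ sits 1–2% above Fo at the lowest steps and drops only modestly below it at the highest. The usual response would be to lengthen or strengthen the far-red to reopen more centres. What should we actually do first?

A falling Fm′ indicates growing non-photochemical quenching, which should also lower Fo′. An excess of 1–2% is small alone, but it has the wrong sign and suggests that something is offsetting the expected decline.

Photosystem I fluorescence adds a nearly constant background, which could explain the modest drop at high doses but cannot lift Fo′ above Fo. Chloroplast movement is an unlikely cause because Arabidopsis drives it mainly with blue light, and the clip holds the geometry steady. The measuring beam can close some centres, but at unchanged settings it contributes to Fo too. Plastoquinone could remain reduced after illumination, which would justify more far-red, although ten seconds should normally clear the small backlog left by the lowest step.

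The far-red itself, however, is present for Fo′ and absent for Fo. Anything it does to either the leaf or the fluorometer will therefore enter the comparison. It could hold a few centres closed by weakly exciting photosystem II, or it could alter the reading with no change in fluorescence yield. A leaf would show a rise in both cases, so separating them requires a sample with no photochemistry.

The trace gives no particular reason to blame the electronics. It has been observed in limited experimental testing of the MINI-PAM-II, and could not be inferred from these readings, that its built-in far-red can slightly raise the measuring-light intensity. This inflates Fo′, and because the true decline is small, it can conceal much of the quenching.

First clip in an inert fluorescent standard and toggle ten seconds of far-red several times at the planned settings. Repeat with a non-fluorescent blank to exclude an additive offset. If the standard reads higher with far-red on, divide every reading taken under far-red by the ratio of its on and off signals. A 2% rise, for example, means dividing by 1.02. The size must be measured on your own unit. Leave the far-red dose unchanged until then, and investigate centre closure only if corrected Fo′ still exceeds Fo.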